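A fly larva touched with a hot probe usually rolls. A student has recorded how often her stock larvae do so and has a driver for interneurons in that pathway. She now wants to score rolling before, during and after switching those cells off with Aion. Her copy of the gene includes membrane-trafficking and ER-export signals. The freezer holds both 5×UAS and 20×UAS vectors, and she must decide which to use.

Start from what produces the score. Surface channel number is roughly N = E × f, where E is expression and f is the fraction reaching the membrane. After blue light, the number open is about N × p × exp(−t/τ), where p is the fraction initially opened and τ is near 15 minutes.

Trafficking signals raise f, so the required N is reached at lower E. Once inhibition is sufficient, further expression adds little benefit but can impair the cells before illumination. That cost has been seen in only one circuit, and its mechanism is unknown.

Now write the observable drop as B × s, where B is baseline rolling and s is the fraction suppressed. If excess opsin halves B, it halves the drop at the same s, and the "before" measurement already describes an abnormal animal.

She should therefore choose 5×UAS without Syn21 and measure B first, comparing dark-reared, retinal-fed larvae with parental and no-retinal controls. A low B calls for excluding light leaks and lowering E. Only a normal B with inadequate s justifies raising E.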